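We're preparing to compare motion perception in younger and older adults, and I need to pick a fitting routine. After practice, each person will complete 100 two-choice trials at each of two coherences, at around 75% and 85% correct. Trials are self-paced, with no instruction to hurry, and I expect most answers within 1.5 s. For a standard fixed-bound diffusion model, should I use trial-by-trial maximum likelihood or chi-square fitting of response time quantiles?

Maximum likelihood suits your trial counts better. You'll have only about 15 to 25 errors per condition, which makes error quantiles noisy.

I would question the fixed bounds if people were trained to beat a short deadline. Estimated accuracy can then reach chance as time expires despite few omissions, although labs differ on this and you would check it in your own data. Your participants set their own pace. Tending to finish within 1.5 s puts no pressure on them, so there is no reason to impose a chance endpoint.

Fit each person separately, with one drift rate per coherence and a shared bound separation and non-decision time. Likelihood fits are sensitive to stray responses, especially very fast ones, so exclude anticipations by a rule chosen beforehand and include a small contaminant component. Try several starting values, then compare predicted and observed accuracy and response time distributions.

Use the ordinary fixed-bound model with maximum likelihood, and compare the resulting parameters between age groups.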